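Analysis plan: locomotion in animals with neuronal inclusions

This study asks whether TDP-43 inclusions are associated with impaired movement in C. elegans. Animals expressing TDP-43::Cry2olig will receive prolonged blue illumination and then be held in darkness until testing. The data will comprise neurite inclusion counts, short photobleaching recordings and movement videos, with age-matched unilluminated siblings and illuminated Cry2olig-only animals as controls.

Absent bleach recovery will not establish permanence, because inclusions immobile at six hours can dissolve near twelve, eventually leaving mainly nuclear fluorescence. Since reports conflict, we will verify this timing.

Separate cohorts imaged 0, 1, 6, 12, 16 and 24 hours after lights-off will give R(t), the illuminated-minus-unilluminated mean count divided by that difference at lights-off. The primary analysis will include only videos recorded while R is near one, provisionally within six hours, with inclusions confirmed in siblings. Videos following overnight darkness will be analyzed as recovery data.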